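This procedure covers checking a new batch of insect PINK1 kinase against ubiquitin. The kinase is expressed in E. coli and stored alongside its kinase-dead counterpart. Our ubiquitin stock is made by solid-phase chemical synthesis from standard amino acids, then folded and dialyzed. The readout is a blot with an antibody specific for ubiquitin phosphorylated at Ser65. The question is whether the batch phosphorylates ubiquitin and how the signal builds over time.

1. Check the substrate's origin. Substrates grown in bacteria can sometimes carry phosphate from host kinases and need phosphatase treatment to establish a baseline. This ubiquitin was assembled chemically from unmodified residues and has never been inside a cell, so use it directly.
2. Mix ubiquitin and kinase in the usual magnesium-containing buffer, and withdraw a sample before adding ATP. This is a valid unphosphorylated reference.
3. Add ATP to 0.2 mM, incubate at 30°C and sample at intervals for an hour. Stop each sample in SDS loading buffer so that the times are accurate.
4. Run the kinase-dead protein in parallel, to show that any signal depends on PINK1 catalysis and does not come from a contaminant.
5. Blot for phospho-Ser65 and total ubiquitin, and divide the first signal by the second to correct for loading. Keep exposures in the linear range, because saturation flattens the time course.
6. Accept the batch if the ratio rises with active kinase alone. The increase over time zero reflects phosphate added in your reaction.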